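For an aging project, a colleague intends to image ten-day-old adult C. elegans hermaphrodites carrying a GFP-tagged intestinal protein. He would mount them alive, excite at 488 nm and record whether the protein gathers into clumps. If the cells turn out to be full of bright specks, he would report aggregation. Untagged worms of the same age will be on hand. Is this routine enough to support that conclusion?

Bright specks alone would not support it, because untagged intestines contain fluorescent granules too. In day-one adult C. elegans hermaphrodites, brief fixation in 95°C water removes most visible gut autofluorescence at 488 nm. It also disorganizes some reporters while leaving them bright, which in his animals could be misread as aggregation.

He should divide his old tagged and untagged worms into live and heated groups of about five. A first attempt is 1 ml of 95°C water without levamisole, for a few seconds to a minute, followed by prompt cooling. He should image all groups that day with identical acquisition and display settings. Untagged worms will show whether background drops, and tagged regions away from granules will show whether heat changes the protein's pattern.

He asks, "Can I count on this working in worms that old?"

No, the effect is not established in aged animals. If the glow remains, try adjusting the heating and retest. If heat rearranges the reporter, image live and try optical separation. If the glow drops and the reporter holds, score clumps in heated worms.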